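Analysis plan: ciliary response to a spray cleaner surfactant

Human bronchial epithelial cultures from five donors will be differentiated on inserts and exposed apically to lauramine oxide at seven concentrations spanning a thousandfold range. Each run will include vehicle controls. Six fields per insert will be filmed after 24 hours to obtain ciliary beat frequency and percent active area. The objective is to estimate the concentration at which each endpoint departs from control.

Eligibility will rest on tissue survival. An area threshold is insufficient because both endpoints derive from one optical signal and can rebound together after lethal exposure, understating toxicity.

Each insert will undergo basolateral lactate dehydrogenase (LDH) sampling, filming, washing, resistance measurement and resazurin testing, with histology on a subset. Viability will equal 100 × (sample − blank)/(vehicle − blank) within donor and run.

Inserts below 50% viability that also show high LDH, barrier collapse or cell loss will enter neither model. They will be plotted distinctly and reported by concentration as cytotoxic. This unvalidated cutoff will be checked against pilot histology and locked beforehand.

All surviving inserts will contribute active area. Frequency will require visually confirmed beating and area above the noise floor, and will otherwise be recorded as not quantifiable. If too few concentrations remain, the highest no-effect and lowest effect concentrations will replace the curve.

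Sensitivity analyses will use 30%, 70% and no cutoff. Both endpoints will be plotted against viability, rebound videos inspected, and effect concentrations compared with those for LDH and resistance.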